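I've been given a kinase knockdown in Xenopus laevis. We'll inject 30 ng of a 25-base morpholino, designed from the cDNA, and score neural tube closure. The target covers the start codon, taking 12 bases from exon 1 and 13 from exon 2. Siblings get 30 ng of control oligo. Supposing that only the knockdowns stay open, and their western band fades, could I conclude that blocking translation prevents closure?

Injection damage is the obvious objection, but the siblings get the same needle and dose. What bothers me more is that the reagent was chosen against a finished molecule, while the cell also holds its precursor. Anything that binds a precursor near a processing site may disturb the processing, and the final product disappears just as if the intended block had worked.

My precursor is the pre-mRNA, where each half of the target lies against a splice site. About 12 consecutive matches can be enough to cause intron retention, probably by obstructing the splicing machinery. The evidence is thin, so I can't say how likely that is here. But the band would fade either way, and I could credit translation for a splicing defect.

So I couldn't conclude it yet. I'll run RT-PCR on 30 ng neurulae, with primers in exons 1 and 2, looking for a product longer by the intron's length. It must survive DNase, vanish without reverse transcriptase and be enriched over the siblings, and then I'll sequence it. I'll also confirm the phenotype with a non-overlapping morpholino. If that lies wholly within exon 2, it could cause skipping, so it will need primers in exons 1 and 3.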